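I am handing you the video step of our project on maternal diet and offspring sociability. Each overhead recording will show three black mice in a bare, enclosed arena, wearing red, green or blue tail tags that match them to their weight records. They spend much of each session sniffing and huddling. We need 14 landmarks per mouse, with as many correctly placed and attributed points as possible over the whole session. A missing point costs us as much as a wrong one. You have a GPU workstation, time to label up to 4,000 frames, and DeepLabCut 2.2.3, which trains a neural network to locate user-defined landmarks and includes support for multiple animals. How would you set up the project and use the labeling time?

Three mice naturally suggest the multi-animal mode, but it is worth following a huddle through it. As I know the software, it detects landmarks, assembles them into animals and stitches those into tracks. Close contact can make assembly and stitching discard or misassign points that were detected correctly. Identity training helps with attribution, but still depends on assembly. A low error on the surviving points could then mean either excellent tracking or that the difficult points were dropped, and you pay for every one dropped.

Do you need those stages? They are most useful when animals are interchangeable or vary in number. Your enclosed arena always holds one red, one green and one blue mouse. A standard project can therefore treat the red mouse's nose and the blue mouse's nose as different landmarks, returning a best estimate for each in every frame.

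The strongest objection is that the tag is on the tail, so the network must attribute a black nose using a distant and sometimes hidden cue. That is a real risk, although a deep network sees a wide area, and 4,000 frames is a generous training set. Hidden tags also trouble the multi-animal route. Alternatively, the network might recognize particular mice by size or favourite corner, which would look just like reading tags if test frames came from the training videos. Testing on unseen trios separates those explanations.

On balance, I am moderately confident that you will get more correct points from a standard single-animal project with 42 landmarks, 14 per tag colour, so that is what I would build, using colour video and keeping predictions regardless of confidence. I would label about 2,500 frames across many trios, mostly during sniffing and huddling, using neighbouring frames to establish identity and place covered landmarks where they can be inferred. Another 1,000 would go to correcting the first network's failures. Reserve the last 500, drawn at random from trios never used in training, for scoring the fraction of all points that are both correctly placed and on the right mouse.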